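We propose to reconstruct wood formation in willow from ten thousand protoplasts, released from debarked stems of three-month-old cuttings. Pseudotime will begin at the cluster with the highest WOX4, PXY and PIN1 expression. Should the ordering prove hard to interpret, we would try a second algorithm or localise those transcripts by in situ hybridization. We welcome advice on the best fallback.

Both fallbacks leave a few markers in charge of identity, in material where their exclusivity is untested. Such markers often take in cells that nobody originally examined. The fly driver moody-GAL4, known for targeting surface glia, also reaches deeper glia in young larvae, so effects can be credited to the wrong cells.

In poplar, ray parenchyma expresses your three genes, and debarking strips away most cambial initials. An endpoint can thus be taken for the origin, reversing its lineage. Another algorithm would inherit that root, and rays crossing young xylem could give a falsely reassuring in situ signal. Findings vary among laboratories, and for willow this is a suspicion to check.

I recommend identifying the endpoints before assigning any direction. Microdissect rays, vessels and fibers from the same internode, in triplicate, and sequence their transcriptomes. Accept a cluster's identity when overall correlation and shared upregulated genes agree. If the proposed root matches rays, orient development toward it.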